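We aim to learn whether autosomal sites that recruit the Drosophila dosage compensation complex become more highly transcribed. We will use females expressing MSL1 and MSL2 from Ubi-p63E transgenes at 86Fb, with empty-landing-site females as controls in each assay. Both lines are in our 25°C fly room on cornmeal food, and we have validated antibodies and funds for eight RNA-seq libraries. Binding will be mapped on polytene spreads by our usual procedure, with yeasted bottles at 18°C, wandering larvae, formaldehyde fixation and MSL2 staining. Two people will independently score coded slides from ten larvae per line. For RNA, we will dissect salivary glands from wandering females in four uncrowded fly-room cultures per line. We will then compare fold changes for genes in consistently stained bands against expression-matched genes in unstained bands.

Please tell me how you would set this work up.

As written, the binding map and the expression data come from differently raised animals. The spreads use larvae from yeasted bottles at 18°C, while the RNA comes from fly-room cultures at 25°C. Each assay has a matched control, but the final analysis assumes that bands bound in one condition are also bound in the other. Temperature and diet could alter transgene output, roX RNA levels and the time available for complex assembly, and weak autosomal sites are likely to be especially sensitive to the amount of complex. I cannot say how far the map would shift, but genes assigned to the wrong class could make real activation look like no effect. The empty-site females would not reveal this, since they have no MSL2 binding at either temperature.

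Other concerns seem less damaging. The transgenic females may develop slowly because the complex also acts on their X chromosomes, but collecting at wandering roughly aligns the stages, and comparing stained with unstained autosomal genes should absorb broad shifts. The shared landing site covers insertion effects, while validated antibodies and coded slides address false staining and scorer bias. A band contains several genes, perhaps only one of them bound, so the average effect will be diluted. That limits what a null result can mean without undermining a positive one.

I would take the spreads and the RNA from the same bottles, using four uncrowded, identically yeasted cultures per line at 25°C, where both lines are already maintained. Collect wandering females for both purposes at the same sitting, drawing the ten larvae for spreads from across the four cultures. Chromosomes may be thinner than at 18°C, so hold the RNA glands frozen until the slides prove scorable, then make the eight libraries and run the comparison as planned.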